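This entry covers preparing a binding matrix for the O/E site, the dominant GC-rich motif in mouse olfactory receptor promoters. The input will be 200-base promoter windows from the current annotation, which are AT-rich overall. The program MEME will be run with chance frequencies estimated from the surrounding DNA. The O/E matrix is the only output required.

The usual local background has a flaw in these promoters: with it, MEME misses the AT-rich homeodomain motif. This job needs only the dominant GC-rich motif, which MEME retains under both local and genome-wide promoter backgrounds, so the usual procedure applies.

1. Remove near-duplicate promoters, because copies would distort the matrix.
2. Build a second-order Markov background from a few kilobases around the start sites, to represent their local composition.
3. Run MEME with that background alone and save the O/E matrix, since that completes the job.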